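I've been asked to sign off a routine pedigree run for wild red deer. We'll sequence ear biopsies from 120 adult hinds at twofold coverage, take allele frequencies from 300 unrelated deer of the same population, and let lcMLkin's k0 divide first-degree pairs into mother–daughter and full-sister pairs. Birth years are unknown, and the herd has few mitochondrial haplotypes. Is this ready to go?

Poor allele frequencies would be the standard objection, but that large local reference answers it.

What bothers me is that a single averaged quantity makes each call, with no records to challenge it. Under those conditions, an error big enough to cross categories just yields another believable answer. With ancient human DNA, lcMLkin can overestimate the unshared fraction until parent and child join the siblings, even with over 500,000 SNPs each. Since the cause is unknown, I can neither assume nor exclude it in fresh deer tissue. It would turn mothers into their daughters' sisters.

I won't approve assignments from coverage and clean clusters alone. Every first-degree pair gets a chromosome-by-chromosome mismatch plot first, with windows widened from 1 Mb until the standard error is far below a quarter of the unrelated rate, b. Mothers and daughters should hold at 0.75b, and sisters should also show long spans at b and 0.5b. I'll add segment calling suited to deer, expecting almost total sharing or roughly three quarters respectively. Generations get assigned only where the two agree.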